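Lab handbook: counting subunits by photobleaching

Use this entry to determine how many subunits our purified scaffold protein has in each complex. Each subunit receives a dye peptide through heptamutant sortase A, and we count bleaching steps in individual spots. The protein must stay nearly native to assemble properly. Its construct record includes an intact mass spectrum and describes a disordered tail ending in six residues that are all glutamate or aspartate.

1. Separate the tail from the recognition motif with one glycine. Adjacent acidic residues can hinder ligation even in disordered tails, and unlabeled subunits make complexes look smaller.
2. Budget roughly four hours at room temperature with ample dye peptide, because minimal spacers react slowly. For unstable preparations, a ten-residue glycine-serine spacer can take under an hour but alters the protein more.
3. Before counting steps, follow labeling by intact mass until it plateaus, and account for the unlabeled fraction. These timings have limited support, and a lower peptide excess may reduce conversion.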